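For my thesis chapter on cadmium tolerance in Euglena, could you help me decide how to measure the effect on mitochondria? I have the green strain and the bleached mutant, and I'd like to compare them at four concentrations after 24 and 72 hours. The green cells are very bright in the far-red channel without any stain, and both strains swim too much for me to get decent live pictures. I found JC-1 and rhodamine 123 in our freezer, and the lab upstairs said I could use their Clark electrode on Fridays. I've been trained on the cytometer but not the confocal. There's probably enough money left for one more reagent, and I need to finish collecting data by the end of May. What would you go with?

I'd make the Clark electrode your main measurement. Swimming and chlorophyll fluorescence don't affect it, so it gives the fairest comparison between strains. Dose separate cultures on Tuesday and Thursday so that the 72 and 24 hour exposures both end on Friday.

Four concentrations plus a control, two strains and two times make 20 samples, or a long day at 20 minutes each. If that is too much, run one time point per Friday with both strains together. Three replicates then take six Fridays, plus one pilot and one spare.

Grow both strains in the same medium, with the same carbon source and lighting. Start with 1 to 2 million cells per mL at growth temperature, adjusting until the slope is steady. Cover the chamber and give the cells about ten minutes of darkness first, because photosynthesis would mask respiration. Record the basal rate, then add CCCP in 1 to 2 µM steps to find the maximum. Normalize to live cell counts, and record cell size or protein too, since cadmium can change both. If you try cyanide, expect residual respiration, because Euglena has an alternative oxidase.

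Spend the money on CCCP, which also serves as your depolarized control for cytometry. If you can borrow some, buy SYTOX Green to measure viability in a separate tube, as it is well clear of chlorophyll.

For supporting data, use rhodamine 123 on the cytometer, starting around 0.5 µM for 20 to 30 minutes, then washing and reading at 530 nm. Run unstained and CCCP tubes for every condition, since cadmium can alter pigmentation, and express results relative to each strain's own control. Skip JC-1, whose red signal is harder to separate from pigment fluorescence, and skip the confocal.

If CCCP doesn't clearly lower the rhodamine signal after a couple of tries, drop the dye. Respiration, growth and viability will make a sound chapter by themselves.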